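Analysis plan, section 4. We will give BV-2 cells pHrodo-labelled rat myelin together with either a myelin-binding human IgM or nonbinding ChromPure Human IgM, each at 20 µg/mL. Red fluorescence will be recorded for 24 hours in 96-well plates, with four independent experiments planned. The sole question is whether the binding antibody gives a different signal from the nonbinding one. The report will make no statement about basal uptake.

Most analysts would begin by dividing the test antibody's signal by that of the nonbinding IgM, and that will be our primary analysis.

This ratio can mislead when it is presented as an increase over what microglia do without antibody. With these cells and this cargo in low serum, the control IgM can bring the 24-hour signal below vehicle, making an inactive antibody appear stimulatory. A claim of increased uptake therefore needs a vehicle comparison. Our question, however, concerns only the difference between two IgMs, which their ratio measures directly. Any lowering by the control is part of that difference.

The work will proceed as follows.

1. Place both IgMs on every plate at the same dose and in matched buffer, with equal cell numbers and equal amounts of myelin. Use 0.5% serum that has not been heat-inactivated, so that complement is available.
2. Image every two hours for 24 hours with fixed acquisition settings.
3. Subtract background and calculate the area under the fluorescence curve for each well.
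4. Average the replicate wells within each experiment to obtain T for the binding IgM and C for the nonbinding IgM, then calculate ln(T/C).
5. Find the mean, m, and standard deviation, s, of the four log ratios. The estimated ratio is exp(m), and its 95% confidence limits are exp(m ± 3.18 × s/√4). The independent experiment is the unit of replication.
6. Report the individual ratios, the estimate and its interval under the heading "Signal relative to nonbinding IgM", identifying the control product.

We will use the isotype comparison as planned and conclude that the two antibodies give different signals if the interval excludes 1.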